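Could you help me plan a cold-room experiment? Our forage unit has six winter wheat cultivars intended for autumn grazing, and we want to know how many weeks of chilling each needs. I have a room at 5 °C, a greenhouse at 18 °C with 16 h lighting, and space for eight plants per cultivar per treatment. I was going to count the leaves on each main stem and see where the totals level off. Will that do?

Yes, it will. Leaf counts mislead in timothy, where cold can advance or permit heading while the count barely changes, and they need validating in other forage grasses. Your plants are winter wheat. Their main shoot stops initiating leaves when its apex becomes reproductive, and chilling brings that switch forward, so final leaf number is an established measure of the response.

1. Set up chilling periods of 0, 2, 4, 6, 8 and 10 weeks, with eight plants per cultivar in each. Include a cultivar of known requirement if you can find room.
2. Stagger sowing so that all treatments enter the greenhouse together. Start chilling at the same early seedling stage each time, and keep the cold room at 5 °C with short days.
3. Move the pots to 18 °C and 16 h days, randomizing their positions within blocks. Water and feed them alike.
4. Tag each main stem before tillers make it hard to identify. Mark its leaves weekly, including those produced in the cold, so that withered leaves remain in the total.
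5. Record the final number when the flag leaf has emerged. Allow extra time for unchilled plants. If any have no flag leaf when you stop, report their counts as minimum values.
6. Plot the mean and its standard error against weeks of cold for each cultivar. The size of the response is the unchilled mean minus the mean on the lower plateau.
7. Take saturation as the shortest chilling period beyond which the count stops falling. Your spacing resolves this to about two weeks. If a curve is still falling at ten weeks, extend the series.

Report each cultivar's saturation time and leaf reduction together with the temperatures and day length. Those figures will answer your question.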